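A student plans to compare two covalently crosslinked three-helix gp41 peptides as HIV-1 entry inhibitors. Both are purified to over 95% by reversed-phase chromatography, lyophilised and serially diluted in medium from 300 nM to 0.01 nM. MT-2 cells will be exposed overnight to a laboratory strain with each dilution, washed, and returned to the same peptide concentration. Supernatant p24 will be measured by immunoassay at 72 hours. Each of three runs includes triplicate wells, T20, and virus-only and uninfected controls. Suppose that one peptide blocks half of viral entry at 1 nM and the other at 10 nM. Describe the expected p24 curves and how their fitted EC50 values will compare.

Seventy-two hours allows roughly two or three rounds of HIV-1 replication in MT-2 cells, so p24 reports cumulative spread, and its EC50 need not equal the concentration that blocks half of a single entry step. Because peptide is restored after the wash, inhibition compounds. Over two rounds, for example, allowing about 71% of entry each time halves the final yield. For a simple binding curve, this occurs at about 0.4 times the single-round value. Cell-to-cell transmission, or exhaustion of target cells in the virus-only wells, can push the midpoint the other way.

To upset the comparison, these effects would have to act very differently on the two peptides. Here both are the same class of inhibitor and face the same virus, inoculum, cells and timing. Their midpoints should therefore shift by a similar factor, largely preserving the ratio.

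Plotted against log concentration, p24 will give two descending, roughly parallel sigmoid curves. Both will start at the virus-only level at 0.01 nM and fall towards the uninfected background, with the wash having removed most input p24. The stronger peptide will produce most of its decline between roughly 0.1 and 10 nM, and the weaker between roughly 1 and 100 nM. At 300 nM, even the weaker peptide should block about 97% of entry per round, so the dilution series covers both plateaus adequately. T20 should also suppress p24 in a dose-dependent manner, confirming that the assay detects fusion inhibition.

Normalising each run to its controls and fitting a four-parameter logistic curve should give EC50 values of the order of 1 nM and 10 nM, possibly both displaced a few-fold. **The stronger peptide's EC50 will be about tenfold lower**, a separation that three runs in triplicate should readily resolve.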